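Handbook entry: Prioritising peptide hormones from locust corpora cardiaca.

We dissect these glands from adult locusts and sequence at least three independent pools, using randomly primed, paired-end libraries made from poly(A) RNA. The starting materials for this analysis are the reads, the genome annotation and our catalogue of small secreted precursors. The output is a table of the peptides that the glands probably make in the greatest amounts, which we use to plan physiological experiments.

Count only what aligns within each precursor's coding sequence (CDS). Some peptide genes have far greater depth over a long 3′ untranslated region (UTR), so whole-transcript TPM can promote a hormone that is hardly made. Dividing by transcript length does not repair uneven coverage.

1. Define the counting intervals from splice-aware genome alignments, verifying each candidate from start codon to stop codon. Automatic annotation often misses or misdraws small genes. Avoid mapping to isolated CDSs, which may be scarcely longer than a fragment.
2. Total the aligned bases inside those intervals, with overlapping mates contributing once. Default exon counting would bring the UTRs back, and counting whole fragments would favour tiny CDSs.
3. Give multimapping reads fractional weights and report indistinguishable paralogues as a group. This avoids losing or duplicating their signal.
4. Divide each total by CDS length to obtain depth. Multiply by one million and divide by the summed depths of all coding genes in that pool. Rank on the mean of this CDS-based TPM across pools, so that library size does not matter.
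5. Record conventional TPM and the ratio of 3′ UTR depth to CDS depth, because they help explain rank changes. There is no accepted threshold, so judge against transcripts of comparable length in that library. A library-wide excess points to degraded RNA under poly(A) selection. A lone excess points to something specific to the gene, its annotation or its mapping.
6. Examine read coverage for every top candidate and every large mover, since a single number can conceal an uncovered mature peptide. Use the CDS order whenever UTR reads account for the conflict.
7. Compare with mass spectrometry of released peptides when material allows. The procedure rests on few examples, has not been benchmarked, and cannot see translation, processing or stability.

Do not apply this procedure to 3′-tag libraries, which sample UTRs by design.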